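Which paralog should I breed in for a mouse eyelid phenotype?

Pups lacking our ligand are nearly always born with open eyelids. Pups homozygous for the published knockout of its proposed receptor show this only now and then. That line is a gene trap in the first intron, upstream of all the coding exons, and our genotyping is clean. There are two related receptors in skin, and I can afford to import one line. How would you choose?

Your gene trap leaves every coding exon intact. Splicing around the cassette could produce enough normal receptor to close most eyelids, so mildness alone is poor evidence for a backup gene. Blot embryonic eyelid tissue at the time of closure, alongside wild type and a confirmed null if available. If absence remains doubtful, spend your money on a coding deletion of this same receptor. Verify protein loss, then score it with the trap, ligand null and wild type. Import a paralog mutant only if the deletion is still milder than ligand loss.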